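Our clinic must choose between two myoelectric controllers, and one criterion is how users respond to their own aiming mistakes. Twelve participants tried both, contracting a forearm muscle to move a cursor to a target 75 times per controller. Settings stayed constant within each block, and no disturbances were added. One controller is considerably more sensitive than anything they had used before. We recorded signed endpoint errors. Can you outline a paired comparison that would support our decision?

The comparison depends most on which trials supply each rate. Your sensitive controller probably starts with a run of large overshoots while users learn it. Including those pulls its rate down, which could create a difference even if practiced users correct identically with both.

Treat every block separately. Estimate the mean of its last ten errors with an intercept-only bisquare regression, and calculate the 95% interval width as 2·t(0.975, n−1) times the standard error, with n trials. Grow the window toward trial one, refitting after each addition, and retain whichever gives the smallest width.

On the retained trials, run a robust regression of the change to the next error against the present error, including an intercept. The rate is minus the slope. Tabulate it with its interval and window, then analyze the within-person differences between controllers.

Before deciding, inspect each window for level errors near zero, since a block that never stabilized cannot supply this rate. Also compare with shuffled windows. Independent noise yields about one, so higher does not automatically mean better.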